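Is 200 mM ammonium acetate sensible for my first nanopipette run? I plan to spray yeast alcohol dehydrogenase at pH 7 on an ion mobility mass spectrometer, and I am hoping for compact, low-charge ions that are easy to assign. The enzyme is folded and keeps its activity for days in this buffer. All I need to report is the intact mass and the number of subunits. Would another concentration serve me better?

Your enzyme is a stable folded protein, and you want its mass and stoichiometry. Ordinary ammonium acetate concentrations are right for that job.

Concentration deserves more thought when someone wants compact ions of a disordered protein with oppositely charged ends. With acetylated α-synuclein in nanopipettes, raising ionic strength can move the ions to higher charge and larger collision cross section, probably because salt weakens attraction between the ends. That is a reason to start such proteins near 20 mM. Your enzyme has a packed structure and does not rely on a loose contact between charged ends to stay compact. Salt can even make the ions of folded proteins more compact.

Exchange the sample into your buffer to remove nonvolatile salts, calibrate the m/z range, and keep source and collision voltages gentle enough to preserve the assembly. Assign the charge series, calculate the intact mass, and divide by the subunit mass. Expect a tetramer of roughly 150 kDa.

Go ahead with 200 mM as planned.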